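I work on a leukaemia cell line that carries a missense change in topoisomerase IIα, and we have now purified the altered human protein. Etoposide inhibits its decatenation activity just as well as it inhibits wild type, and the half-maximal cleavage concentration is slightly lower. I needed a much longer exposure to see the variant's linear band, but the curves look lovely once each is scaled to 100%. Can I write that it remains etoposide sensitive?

That longer exposure is the clue: etoposide may be trapping very little DNA. Scaling to 100% conceals this, and neither normal inhibition nor a lower midpoint excludes resistance.

Run equal amounts of both enzymes together, confirm their drug-free activity, and titrate to saturation. Express linear product as a percentage of input, subtract each protein's untreated baseline, and take the variant-to-wild-type ratio of the plateaus. Write "sensitive" only if that height holds up, since a collapse supports resistance. How often human variants behave this way is uncertain, so check in otherwise identical cells.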